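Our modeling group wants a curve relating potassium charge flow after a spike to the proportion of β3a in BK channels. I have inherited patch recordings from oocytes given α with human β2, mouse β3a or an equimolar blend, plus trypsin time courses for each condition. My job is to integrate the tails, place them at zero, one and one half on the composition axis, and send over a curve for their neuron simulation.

The blend does not belong at one half. Despite β3a's potency alone and quicker inactivation, equal doses behave almost like pure β2, so my curve would understate β3a's effect.

I need a new series with 4- to 24-fold excess β3a, from common stocks in one oocyte batch. For an injected excess R, the effective β3a fraction is R/(s + R). I'll fit one s across all the digestion curves under each assembly model, expecting roughly four or more, and check residuals at each dose. The better model's corrected fractions will become my axis.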